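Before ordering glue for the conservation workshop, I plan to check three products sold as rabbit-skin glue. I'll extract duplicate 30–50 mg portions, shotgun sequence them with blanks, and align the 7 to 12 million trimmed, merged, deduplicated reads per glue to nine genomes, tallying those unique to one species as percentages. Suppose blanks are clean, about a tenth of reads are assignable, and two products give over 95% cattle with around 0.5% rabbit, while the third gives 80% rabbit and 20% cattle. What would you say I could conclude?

I'll start with whether chance could produce these numbers. A tenth of 7 to 12 million leaves roughly 700,000 to 1.2 million assigned reads per glue, already deduplicated. Even 0.5% represents about 3,500 to 6,000 reads, with a sampling error of around 0.01 percentage points. The gap between 0.5% and 80% is thousands of times larger, so sampling cannot explain it. The low assignable fraction is also unsurprising for degraded material when shared and microbial sequences are excluded.

Next I wonder how well DNA share represents glue share. Liming and heating destroy DNA to different degrees, so the percentages aren't a recipe by weight. But for the first two products to be even half rabbit, the rabbit ingredient would have to yield about 200 times less assignable DNA per gram than the cattle ingredient. That isn't impossible, but it is a strained explanation for similarly made hide glues, especially when the third shows that rabbit DNA can survive manufacture and be recovered by this method. A difference of a few fold could, however, move the 80:20 ratio considerably.

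The trace of rabbit is less secure. At 0.5%, it could reflect a small addition, shared factory equipment or some misassigned reads. Clean blanks argue against laboratory contamination, particularly as the source of so much cattle DNA, but don't distinguish those possibilities.

Assuming the duplicates agree, I'd conclude that the first two products are essentially cattle glues, with at most a minor rabbit contribution, and that the third contains substantial rabbit, probably as its main ingredient, along with cattle. None appears to be pure rabbit. If species matters for the workshop, I'd order the third, describe it as a rabbit and cattle blend without quoting weight percentages, and apply the finding to the batches tested.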